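In 30 mM lidocaine, a mouse nerve releases the peptide CGRP even without the ion channels TRPA1 and TRPV1. Both are needed at 10 mM, but the stronger dose recruits another mechanism, partly using stored calcium. Measuring only the product lets a substitute process disguise the loss of the usual one.

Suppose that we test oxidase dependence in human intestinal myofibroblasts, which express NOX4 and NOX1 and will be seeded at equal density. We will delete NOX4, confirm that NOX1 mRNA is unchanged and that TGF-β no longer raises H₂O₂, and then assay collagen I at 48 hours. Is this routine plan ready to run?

Collagen, like CGRP, carries no record of how it was triggered. NOX1 might substitute for NOX4, making oxidases appear unnecessary. No lower stimulus dose is known to exclude it, so it must be removed directly.

Both planned checks can pass in NOX4-knockout liver stellate cells while basal H₂O₂ is actually higher. NOX1 supplies it at unchanged expression, alongside increased p22phox, their shared subunit. Laboratories report conflicting results, so find out whether gut cells behave this way by adding three steps.

1. Compare absolute H₂O₂, per milligram of protein per hour, across both genotypes with and without TGF-β.
2. Immunoblot for p22phox and NOX1's other partners.
3. If collagen induction persists and output is high, silence NOX1 transiently in the knockout. A fall in both would support compensation.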